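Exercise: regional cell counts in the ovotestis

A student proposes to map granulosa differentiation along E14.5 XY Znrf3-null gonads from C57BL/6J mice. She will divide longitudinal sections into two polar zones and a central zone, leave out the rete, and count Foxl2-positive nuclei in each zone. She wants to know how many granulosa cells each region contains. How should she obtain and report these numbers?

She should expect extra supporting-like cells and measure their possible contribution. This Pax8-expressing population expands greatly in the mutant and turns up Foxl2, so her counts could exaggerate granulosa differentiation. Omitting the rete, where such cells normally sit, may not remove them all. Pax8 RNA also rises at the ovotestis poles, although other cell types could be its source.

On a few mutants, and on XX and XY controls of the same age and strain, she should detect Foxl2, Pax8 and Sox9 by RNAscope. After verifying that faint Pax8 can be told from negative-control background, she should record, zone by zone, how many cells meeting her granulosa criteria also contain Pax8. Faint cells must be included, because the supporting-like cells richest in Foxl2 are the poorest in Pax8.

Her map should be described as marker-defined, since Pax8 flags ambiguous cells without settling their identity. If setting those cells aside leaves her regional conclusions intact, the original counts can stand. Otherwise, she should try co-staining all her specimens and draw separate maps of Foxl2-positive cells with and without Pax8.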